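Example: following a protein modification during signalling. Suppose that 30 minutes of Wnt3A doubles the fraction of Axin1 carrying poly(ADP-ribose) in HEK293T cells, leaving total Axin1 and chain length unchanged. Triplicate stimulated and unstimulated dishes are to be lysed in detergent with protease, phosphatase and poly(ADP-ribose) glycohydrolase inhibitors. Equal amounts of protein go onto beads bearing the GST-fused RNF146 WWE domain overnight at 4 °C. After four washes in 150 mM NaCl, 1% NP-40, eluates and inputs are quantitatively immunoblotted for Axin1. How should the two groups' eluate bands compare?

The WWE domain recognises iso-ADP-ribose, a unit repeated along the polymer, so longer chains can be captured more efficiently. A stronger band could therefore reflect longer chains as well as more modified molecules. Here, however, chain length is unchanged, and the glycohydrolase inhibitor protects the polymer during the overnight incubation. Modified Axin1 should be recovered with the same efficiency from both groups, so incomplete capture cancels in the ratio.

With beads in excess and the blot in its linear range, the Wnt3A eluates should give about twice the Axin1 signal of the unstimulated eluates, while the inputs match. Normalising each eluate to its input gives an increase of roughly twofold.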